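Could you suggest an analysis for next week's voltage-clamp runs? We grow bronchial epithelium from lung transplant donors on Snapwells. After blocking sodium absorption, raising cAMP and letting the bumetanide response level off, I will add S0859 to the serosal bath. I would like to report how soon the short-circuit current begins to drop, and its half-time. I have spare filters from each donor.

Timing from addition would probably give you a false delay. S0859 briefly raises current here, even with CFTR blocked. CaCCinh-A01 inhibits this bump, tentatively implicating calcium-activated chloride channels.

Time the bump on spare filters containing CFTRinh-172, then fit an exponential to your test traces after it ends. The apparent half-time is 0.693 times the time constant. Alternatively, pretreat with CaCCinh-A01, having verified that it abolishes the bump and preserves CFTR current. Subtracting the baseline-corrected control is acceptable only when it returns to baseline, since a lasting fall would cancel real inhibition.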